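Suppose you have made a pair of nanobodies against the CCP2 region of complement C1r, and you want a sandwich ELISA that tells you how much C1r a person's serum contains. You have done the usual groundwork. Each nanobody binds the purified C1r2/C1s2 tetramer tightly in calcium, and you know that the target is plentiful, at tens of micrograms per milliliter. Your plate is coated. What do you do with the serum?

You put it into 5 mM EDTA, because otherwise you may see next to nothing. Think about what was missing from your groundwork. There was no C1q. In blood, C1r travels within the whole C1 complex, and your epitopes are probably tucked inside. Take away the calcium and that complex comes apart.

Some of you will calculate that diluting a hundredfold should do the job for you. Please don't rely on that. The protein can stay invisible at that dilution even when you add no calcium.

So make up PBS with your EDTA, 0.05% Tween-20 and 0.5% BSA. Use it for the initial 1:100 dilution, every later dilution and the standards. Give the samples two hours on the plate at 37 °C, then wash and detect.

We have only narrow evidence here, so try your own pair with and without the chelator, on serum and on pure C1r. You want to see the serum alone improve. And if you ever want to measure C1 activity, leave EDTA out, because you need the complex whole.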